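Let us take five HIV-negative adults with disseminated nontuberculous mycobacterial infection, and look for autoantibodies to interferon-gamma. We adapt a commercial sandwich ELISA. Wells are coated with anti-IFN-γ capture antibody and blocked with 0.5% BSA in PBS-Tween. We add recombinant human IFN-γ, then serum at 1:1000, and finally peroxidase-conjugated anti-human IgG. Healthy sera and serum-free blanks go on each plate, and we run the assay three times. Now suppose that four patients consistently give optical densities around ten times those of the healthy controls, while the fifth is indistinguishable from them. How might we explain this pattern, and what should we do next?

We notice first that the assay detects any human IgG retained in the well, so antibodies against BSA or the animal capture antibody could also give a signal. Such reactivity occurs in healthy people too, however, and is usually weak at 1:1000. It would have to be strong in four of five patients and absent from the controls to produce this pattern. Anti-IFN-γ autoantibodies, by contrast, are a recognised cause of this very illness and typically reach high titres. We therefore read the four patients as very likely having IgG against IFN-γ, which would impair macrophage activation and allow mycobacteria to disseminate.

The fifth patient probably has a different cause, such as a defect in the IL-12–IFN-γ pathway, GATA2 deficiency, a haematological malignancy or immunosuppressive treatment. An antibody at low titre, or one whose epitope is covered by the capture antibody, also remains possible.

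Our next step is to find out whether the antibodies neutralise. We stimulate healthy donor monocytes with IFN-γ in serial dilutions of each patient's serum and measure STAT1 phosphorylation, using healthy serum for comparison and IFN-α as a specificity control. We expect the four positive sera to block the IFN-γ response selectively, and their purified IgG to do the same. If the fifth serum does not block, we turn to that patient's own cells, testing IFN-γ and IL-12 responses and sequencing the relevant genes.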